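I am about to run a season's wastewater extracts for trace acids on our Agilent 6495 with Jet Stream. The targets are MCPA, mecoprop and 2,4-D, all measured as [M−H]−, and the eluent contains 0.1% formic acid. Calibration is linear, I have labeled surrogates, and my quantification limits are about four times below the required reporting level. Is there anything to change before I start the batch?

The signal lost by using formic acid depends strongly on compound class. For sartans measured as [M+H]+ on a Jet Stream source, moving to 1 mM ammonium fluoride can bring about a tenfold increase. Your targets, however, are all phenoxy acid herbicides in negative mode, for which the two additives usually differ by only 20–40%. Your limits already have room to spare, so keep the formic acid and proceed.

1. Run a fresh calibration with solvent and procedural blanks.
2. Confirm that the weaker transition has a signal-to-noise ratio of at least 10 at the reporting level in a real extract.
3. Spike representative extracts, subtract the unspiked area from the spiked area, divide by the solvent standard area and multiply by 100. Values of 80–120% are the goal, and stronger suppression may call for dilution or more cleanup.
4. Analyze the samples against their labeled surrogates, with check standards at regular intervals.

If those routine checks pass, report the concentrations from your existing method.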